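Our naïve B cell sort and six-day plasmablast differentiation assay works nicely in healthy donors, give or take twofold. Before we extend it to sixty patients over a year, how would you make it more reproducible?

I'd freeze patient PBMCs and run balanced batches with the same reference donor in each, so you can separate drift from biology. Twofold between donors is normal.

1. Bank enough reference vials from one leukapheresis for the year, plus spares.
2. Reserve single lots of serum, stimuli and antibodies, and freeze cytokines in single-use aliquots.
3. Fix the time to freezing, sort gates, seeding density and harvest time, and standardise cytometer settings with beads.
4. Run triplicates, mix patients and controls in every batch, and record absolute plasmablast counts alongside percentages.
5. Set purity, viability and reference limits beforehand, keeping a backup vial per patient.

Before enrolling, compare fresh and frozen cells from a few donors, including patients, whose cells may thaw worse. If freezing hurts, run fresh samples alongside the frozen reference.

Patients' naïve gates may hold more CD27-negative memory cells, which pass purity checks and could skew differentiation. The extent is uncertain, so check receptor mutations in spare sorted cells from both groups.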